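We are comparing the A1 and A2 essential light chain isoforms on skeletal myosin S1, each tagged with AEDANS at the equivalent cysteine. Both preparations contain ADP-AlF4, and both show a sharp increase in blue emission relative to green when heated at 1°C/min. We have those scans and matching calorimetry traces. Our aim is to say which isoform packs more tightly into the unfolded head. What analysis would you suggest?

Each scan adds together light from every labelled chain, attached or detached, so its colour changes when chains move between those populations. A detached essential light chain can hold AEDANS in surroundings that make it a few nanometres bluer. Your steps may therefore reflect departure from the head, and their size cannot rank packing.

First obtain unheated free and bound spectra for each isoform, using 365 nm excitation. Do both isoforms, because support for this direction is slim and they could differ. Wherever the free and bound spectra overlap exactly, departure alone cannot account for the step.

Then scale I450/I535 between zero and one and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where T0.5 is the midpoint and d the width. Put each isolated chain through the same ramp, and overlay the calorimetry.

A bluer free chain with no transition of its own, together with a midpoint near the first calorimetric peak, points to release as the regulatory domain unfolds. You can then compare the isoforms by their apparent release temperatures.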